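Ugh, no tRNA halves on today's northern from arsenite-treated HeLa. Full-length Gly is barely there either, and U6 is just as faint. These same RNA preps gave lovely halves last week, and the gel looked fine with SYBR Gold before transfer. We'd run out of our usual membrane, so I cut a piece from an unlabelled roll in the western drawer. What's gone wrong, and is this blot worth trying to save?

My best bet is that the roll was nitrocellulose, which holds small RNAs poorly under a nylon protocol. PVDF is also possible, especially if it resisted wetting. With good RNA on the gel and U6 faint too, the loss is almost certainly at or after transfer.

I'd rerun, since reprobing won't restore missing RNA. Try a longer exposure meanwhile, but don't quantify this blot.

- For the membrane, borrow or order positively charged nylon and UV crosslink at 120 mJ/cm². If you normally use EDC crosslinking, use neutral nylon.
- Poor transfer is the next suspect. Restain the gel if you still have it. Plenty of remaining tRNA means you should check contact, buffer and current, while an empty gel points to the membrane or a reversed stack.
- Missed crosslinking or a bad shared hybridisation or detection reagent could also dim everything. If last week's blot reprobes well for U6 with today's solutions, the reagents are fine.

If RNA is precious, first run two lanes of a spare prep and transfer one onto known nylon and one onto the mystery membrane, then process them together for U6. Signal on nylon alone settles it. If both are faint, check the crosslinker and transfer setup.

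On the repeat, stain the crosslinked membrane with methylene blue. A clear tRNA band tells you it's worth hybridising.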